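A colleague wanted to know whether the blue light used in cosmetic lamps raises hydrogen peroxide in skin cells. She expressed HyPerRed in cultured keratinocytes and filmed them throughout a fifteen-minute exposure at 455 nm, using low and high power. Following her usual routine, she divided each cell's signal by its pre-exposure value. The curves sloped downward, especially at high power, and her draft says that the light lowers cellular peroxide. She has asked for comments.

These curves cannot support that conclusion, because blue light bleaches HyPerRed. Oxidation offers at most about a doubling in brightness, whereas bleaching continues throughout exposure. A brief plateau followed by a decline, steeper at high power, is therefore compatible with rising peroxide.

She should repeat both exposures alongside cells carrying the unresponsive C199S variant, with identical acquisition. Fitting a decay to her existing curves would absorb the signal she wants.

For both probes, she should divide each cell's median fluorescence by its baseline to obtain f. She should then compute R = f_sensor/mean(f_C199S), matching power and time point, and plot R with its uncertainty beside the uncorrected curves. Values above 1 indicate increased peroxide. Significance should be tested on sensor and control f values, using Mann–Whitney if they are skewed.

Finally, peroxide added under minimal light should brighten only the active probe. The correction is relative and assumes equal bleaching. The expected plateau of about two minutes rests on limited yeast evidence, so she must measure its length in keratinocytes.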